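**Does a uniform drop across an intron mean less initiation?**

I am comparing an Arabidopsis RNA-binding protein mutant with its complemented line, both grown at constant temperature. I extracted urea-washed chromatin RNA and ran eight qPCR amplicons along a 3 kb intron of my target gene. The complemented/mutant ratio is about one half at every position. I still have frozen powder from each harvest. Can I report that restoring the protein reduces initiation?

**Best answer:** That report could credit initiation with a change caused by faster splicing. Faster splicing tilts the ratio downward in purely nascent RNA, but even urea-washed chromatin may retain excised introns. If these decay slowly from the 5' end, their 3'-weighted signal can erase the tilt.

Tile total RNA from your powder, calibrating the amplicons against genomic DNA. Inspect your control, the mutant, first. If its signal climbs toward the 3' end, lariat degradation is slower than elongation, and a rising complemented/mutant total RNA ratio suggests faster splicing. If its signal declines, that same rising ratio suggests slower splicing. Initiation alone leaves the ratios flat in both fractions.

Then fit both ratio profiles using:

S(x) = F[(L − x)/v + 1/ks + fx/kd]

Here x is position, L intron length, F initiation rate, v elongation speed, ks processing rate and kd lariat degradation speed. Fix the retained fraction f at 1 for total RNA, and fit one chromatin value for both lines. Constrain v by polymerase profiling, and test whether slower lariat decay could explain any rise.

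Evidence for retention is indirect, so check whether f = 0 describes your chromatin equally well.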